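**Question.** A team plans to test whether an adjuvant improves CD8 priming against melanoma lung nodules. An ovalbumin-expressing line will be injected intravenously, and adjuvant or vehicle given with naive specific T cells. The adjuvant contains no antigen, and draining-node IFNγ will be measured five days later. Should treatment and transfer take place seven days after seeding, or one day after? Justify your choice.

**Model answer.** One might fear that the treatment would immunise independently of the tumor, but it carries no antigen.

The earlier schedule overlaps the aftermath of model preparation. If preparation already provides something resembling a treatment, the controls are effectively treated too, and a real benefit can be hidden.

Here, dying injected cells probably act as an adjuvant themselves. Vehicle controls on day 1 could produce substantial IFNγ, and a useful compound might be discarded.

By day 7, there can be a defect to correct. Small nodules supply enough antigen to activate naive cells in tumor-free nodes, but IFNγ production largely fails, without any need for invasion or progressive growth. Its cause is unsettled, so rescue by an adjuvant isn't assured. Because laboratories report mixed results, the team must also verify the defect.

They should choose day 7, including unchallenged recipients and a day 1 positive control. Parallel cohorts should provide CD69 at 24 hours and IFNγ at five days. Once vehicle controls show normal CD69 with low IFNγ, the adjuvant should be judged against that baseline.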